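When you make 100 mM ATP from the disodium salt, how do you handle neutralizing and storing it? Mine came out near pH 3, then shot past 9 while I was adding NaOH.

A pH near 3 is normal, and overshooting is easy because ATP buffers poorly above pH 7.5. If it was brief and cold, bring it back with HCl. Remake it if it sat for hours or is for careful dose-response work.

- For 10 mL, dissolve 551 mg (anhydrous basis, so correct for your lot's water content) in 7 mL of water on ice.
- Expect to need roughly 1.5 to 2 mL of 1 M NaOH. Add 1.3 mL while stirring, then go dropwise, switching to 0.1 M near pH 7.
- Stop at pH 7.2 to 7.4, make up to volume and filter.
- Store single-use aliquots at −20 °C for up to six months.

Recheck the pH of millimolar working solutions before use.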